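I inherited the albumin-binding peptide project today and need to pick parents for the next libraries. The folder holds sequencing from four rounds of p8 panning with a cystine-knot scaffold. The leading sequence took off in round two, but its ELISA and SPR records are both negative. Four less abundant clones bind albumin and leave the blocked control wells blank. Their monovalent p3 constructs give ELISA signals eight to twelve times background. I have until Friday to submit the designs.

Avidity lets a p8 clone win a selection while binding too weakly for either assay to see. If all I had were very weak hits that vanished on p3, I would therefore keep that leading sequence, probe it by competition and mutational selection, and vary its untouched loops on p8.

But four of my clones already give clear signals on monovalent p3. Getting a parent above twice background in that format is what the extra p8 work would be for, and these are comfortably past it. I'll use the confirmed binders and leave the abundant clone in the freezer, without claiming to know why it spread.

Friday's designs will be p3 libraries built on those four. I'll specify 70:10:10:10 nucleotide mixtures for the original binding loops, so each residue has about an even chance of changing, and fully randomize any promising secondary loop. After panning, I'll have several descendants synthesized and folded for SPR. ELISA will tell me which ones bind, but I won't trust it to rank their affinities.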